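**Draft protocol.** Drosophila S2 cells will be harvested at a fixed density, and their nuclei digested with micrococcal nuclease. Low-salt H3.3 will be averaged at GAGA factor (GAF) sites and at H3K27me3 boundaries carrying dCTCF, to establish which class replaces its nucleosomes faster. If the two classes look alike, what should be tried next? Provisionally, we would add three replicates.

**Comments.** The draft treats the size of a pool as the flow through it. Pools also depend on their outlets, so similar sizes can conceal very different flows. In metabolite screens, a compound that dwindles inside cells can be the active one, possibly because it is being exported.

Here the pool is H3.3 and the outlet is eviction. Nucleosomes that favour H3.3 and are seldom replaced might mimic busy ones, although that remains a hypothesis. More replicates would only strengthen a false tie.

The genome-wide link between H3.3 and turnover holds at GAF sites but reverses at dCTCF boundaries, where H3.3 peaks and metabolic labelling falls below the flanks. Replace the fallback with these steps:

1. Map newly made histones by CATCH-IT, and nucleosome density, in the same cells.
2. Orient all boundaries alike, and compare labelling at the H3.3 peak with its flanks.
3. Confirm that labelling rises at GAF sites.
4. Allow for occupancy, then rank the classes by labelling.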